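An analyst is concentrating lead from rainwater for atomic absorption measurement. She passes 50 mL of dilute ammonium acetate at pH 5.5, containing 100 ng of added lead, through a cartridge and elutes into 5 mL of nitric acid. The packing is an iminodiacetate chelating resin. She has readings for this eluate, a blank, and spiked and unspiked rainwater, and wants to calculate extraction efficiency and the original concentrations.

Lead in an eluate is the sum of what every kind of binding site releases. Its mass equals the blank-corrected concentration C multiplied by the eluate volume V, and carries no record of which sites held it.

That matters when recovery is offered as evidence of recognition by a DNA aptamer. In dilute buffer, the backbone and support contribute heavily, so a magnesium chloride medium and control DNA are needed to expose the sequence's share.

This packing, however, is iminodiacetate resin. It contains no DNA, its groups are meant to chelate many metals, and all recovered lead counts towards the analyst's purpose. She can keep her buffer and use the ordinary mass balance.

Dividing mass recovered by mass loaded, m, gives percentage recovery R = 100 × C × V / m. With V = 5 mL and m = 100 ng, R = 5C for C in ng/mL. For spiked rainwater, she subtracts the unspiked reading first. If recovery is essentially complete, the original concentration is C × V / sample volume, or C/10 for a 50 mL sample.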